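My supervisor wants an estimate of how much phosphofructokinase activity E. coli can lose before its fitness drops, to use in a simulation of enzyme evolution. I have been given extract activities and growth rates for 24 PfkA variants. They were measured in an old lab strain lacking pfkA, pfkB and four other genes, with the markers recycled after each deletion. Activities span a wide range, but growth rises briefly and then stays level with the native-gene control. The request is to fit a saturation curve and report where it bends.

The bend depends on what sets the plateau. It might be the point where a normal cell has enough enzyme. It might also be where this particular strain runs into damage acquired during six deletions. A low ceiling would move the bend toward low activity, and I would tell the simulation that harmful mutations are neutral. The native-gene control cannot settle this, because it lives in the same host.

Here is my order of work.

First, I'll trace the construction records and find the true wild-type parent. Recombinase sites left by marker recycling can recombine with one another, so a correct list of deletions is not enough.

Second, I'll grow that parent, the empty-vector host and the pfkA-rescued host together in the assay medium. The exponential slope of ln(OD) against time gives µ, and recovery is µ(rescue)/µ(parent). This is the measurement that matters most. If recovery is high, I can use the existing data. If it is far short, with very different enzymes sharing one rate, I should suspect the host. I can't impose an exact cutoff, since plasmid burden and expression also cost growth.

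Third, if it is suspect, I'll delete just pfkA and pfkB from a healthy parent with Cas9, maintain the strain on a carbon source that bypasses the step, and cure the editing plasmids. Restoring one of the other four genes might leave the real defect untouched.

Fourth, I'll repeat the controls. I have no direct evidence of damage, so I need to see whether recovery actually improves. Then I'll remeasure growth and activity for all 24 variants. Multiplying the old rates by a correction factor would leave the flat part flat.

Only then will I fit growth against activity and report the bend with its uncertainty. I'll state the medium and copy number too, since variants that look neutral on a multicopy plasmid may not be neutral in the chromosome.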